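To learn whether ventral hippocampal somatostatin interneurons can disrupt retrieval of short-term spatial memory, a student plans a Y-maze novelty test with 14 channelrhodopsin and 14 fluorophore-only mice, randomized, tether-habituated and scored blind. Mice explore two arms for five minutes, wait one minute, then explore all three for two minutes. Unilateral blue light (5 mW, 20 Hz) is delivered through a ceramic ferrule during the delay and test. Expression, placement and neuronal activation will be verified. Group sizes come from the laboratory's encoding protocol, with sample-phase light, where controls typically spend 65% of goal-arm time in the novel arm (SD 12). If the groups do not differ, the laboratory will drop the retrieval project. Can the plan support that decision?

Randomization, blinding and tether habituation cover the usual biases, and verifying activation guards against a failed manipulation. Light during the delay could disturb maintenance as well as retrieval, but that would complicate a positive result, whereas the decision here concerns a null. Unilateral stimulation leaves the other hippocampus available, so any null applies to this manipulation only, a limit the laboratory can reasonably accept when choosing projects.

The sample size needs closer attention. With 14 mice per group and an SD of 12, the standard error of the difference is about 4.5 points. A fall from 65% to chance would be detected nearly 90% of the time, which is adequate for abolition of the preference, provided controls still reach 65%.

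That figure, however, comes from mice that were illuminated during sampling and chose with the light off. These mice will choose with it flashing on their heads. Ceramic ferrules and their junctions can leak visible blue light, and no shielding is described. Novelty preference is an unrewarded behavior that depends on attending to visual surroundings, so flicker could distract the mice or obscure the cues throughout the two-minute test. Tether habituation does not accustom them to that.

Fluorophore-only controls equalize leakage and heating, which protects against a false positive. They cannot protect against both groups losing the preference. If controls fell to 56%, even complete disruption of retrieval would leave a six-point difference, detected only about a quarter of the time. Such a fall is only a risk, but the encoding data cannot exclude it, and it would produce exactly the result that ends the project.

As written, the plan cannot support that decision. I would first cover the ferrule and connection with opaque shielding and confirm, in separate fluorophore-only mice, that preference stays near 65% with delay and test illumination. I would then run the experiment with a narrower stopping rule: drop the project only if the concurrent controls clearly prefer the novel arm and the confidence interval for the group difference excludes a loss worth pursuing, specified in advance.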